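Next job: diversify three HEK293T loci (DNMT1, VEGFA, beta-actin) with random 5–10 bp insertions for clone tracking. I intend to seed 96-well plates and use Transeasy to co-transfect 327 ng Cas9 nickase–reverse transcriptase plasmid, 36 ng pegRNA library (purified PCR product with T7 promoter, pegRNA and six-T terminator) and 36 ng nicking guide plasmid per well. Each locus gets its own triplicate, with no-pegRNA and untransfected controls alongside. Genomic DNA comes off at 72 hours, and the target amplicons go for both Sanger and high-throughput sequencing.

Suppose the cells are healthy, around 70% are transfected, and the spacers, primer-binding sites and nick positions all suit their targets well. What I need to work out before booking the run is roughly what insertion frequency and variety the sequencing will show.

Prime editing requires the editor protein and a pegRNA in the same cell, so the estimate depends first on whether each transfected DNA is expressed. The editor and nicking guide plasmids presumably carry ordinary mammalian promoters. The pegRNA library, however, is supplied as DNA behind a T7 promoter. HEK293T cells have no T7 RNA polymerase, and nothing in the mixture provides it. The six-T tract would terminate RNA polymerase III, but it cannot recruit that enzyme. Without an in vitro transcription step, essentially no functional pegRNA will be made.

The linear format is a lesser concern. PCR products are degraded faster than plasmids, but short linear cassettes with a U6 promoter can supply enough guide for editing over 72 hours. Degradation might reduce the yield of a working design, but protecting the ends would not rescue this one.

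The editor can still load the nicking guide and nick one strand. Such nicks are mostly repaired faithfully, and the occasional indel would not be a templated random insertion. Good transfection and well-chosen target sequences cannot make up for the missing RNA.

The expected programmed insertion frequency is therefore effectively zero at all three loci, with no usable barcode variety. Sanger traces will look wild type, and deep sequencing will resemble the no-pegRNA controls, showing only errors and rare nick-associated indels. The run should wait until the library is rebuilt with a U6 promoter, as a PCR cassette or plasmid pool. Alternatively, the present product can be transcribed in vitro and delivered as purified RNA, ideally with editor mRNA or protein. A corrected design might give roughly a few percent to a few tens of percent insertions, with variety limited by the number of edited cells, probably hundreds to thousands per well. A small pilot should confirm editing before booking.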